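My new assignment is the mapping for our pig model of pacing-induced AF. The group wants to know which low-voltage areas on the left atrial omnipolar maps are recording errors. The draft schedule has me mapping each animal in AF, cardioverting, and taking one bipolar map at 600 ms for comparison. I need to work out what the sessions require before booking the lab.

Ordinarily I'd reject whatever the slow map doesn't reproduce, but that could throw away rate-dependent areas. In human persistent AF, most such areas turn low again at 250 ms, so I should find out whether ours do.

I'll collect bipolar maps at 600 and 250 ms, using one catheter, one pacing site, identical settings and only beats captured 1:1. Starting with a 0.5 mV cut-off, I'll score AF areas as fixed when low at 600, functional (without implying fibrosis) when low only at 250, and unconfirmed when normal at both. I'll book time for two paced maps per pig.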